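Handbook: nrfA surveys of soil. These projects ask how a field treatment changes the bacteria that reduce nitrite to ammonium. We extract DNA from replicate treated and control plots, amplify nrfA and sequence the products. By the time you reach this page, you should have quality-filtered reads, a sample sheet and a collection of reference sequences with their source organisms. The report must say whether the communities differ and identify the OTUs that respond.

The usual approach trains a naive Bayesian classifier on the references' organismal lineages, which can leave many OTUs named only as Bacteria. The gene has at least eighteen clades. One clade can span several phyla, and one taxon can occur in several clades, so bootstrap votes for similar sequences scatter among unrelated names. Step 4 is the main remedy.

1. Cluster with OptiClust, starting at 97% similarity. Abundance-based greedy clustering can absorb distinct sequences into large OTUs, coarsening names and obscuring treatment differences.
2. Assign each reference to a published clade, placing unlabeled ones on a protein tree with known members. Treat every gene copy separately, because an organism's name does not establish its clade. Mark doubtful placements as unassigned.
3. Keep environmental clones that fall within clades, and pad their missing ranks. They may be your OTUs' closest relatives.
4. Prefix every rank with the clade: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Votes can now accumulate for a clade even when the phylum is uncertain, and a taxon's different clades stay apart in summaries.
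5. Classify the OTU representatives with mothur's classify.seqs. Start with a cutoff of 50, which is permissive and refers to bootstrap support rather than sequence identity.
6. Classify against the same references without prefixes, and compare the fractions assigned at each rank. This separates the effect of labeling from that of reference content.
7. Measure errors on held-out references, adjust the cutoff, and confirm important OTUs on the tree. These checks matter because a gain in accuracy has not been established.
8. Test treatments on the full OTU table, since differences may lie outside the most abundant OTUs. Repeat rarefaction about ten times to see whether the conclusion is stable.
9. Report each OTU's clade with its deepest supported taxon, so that the name claims only what the sequence supports.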